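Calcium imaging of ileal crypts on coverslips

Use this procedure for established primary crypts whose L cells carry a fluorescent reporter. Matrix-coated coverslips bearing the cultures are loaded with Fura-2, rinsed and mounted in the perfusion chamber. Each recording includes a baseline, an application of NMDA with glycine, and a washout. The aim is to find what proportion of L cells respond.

1. Load, rinse and perfuse with 1.2 mM Mg²⁺ by default. The Mg²⁺-free saline used to unblock NMDA receptors can quickly lift crypts despite containing calcium, although GLUTag cells tolerate it.
2. Rehearse complete recordings on spare coverslips at 1.2, 0.6, 0.3 and 0.1 mM, because the warning is anecdotal and the safe minimum is unknown.
3. Count crypts in marked fields before loading and after washout, so that early losses are included.
4. Lower Mg²⁺ only as far as attachment and control responses match those at 1.2 mM, since crypts that drift away cannot be scored.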